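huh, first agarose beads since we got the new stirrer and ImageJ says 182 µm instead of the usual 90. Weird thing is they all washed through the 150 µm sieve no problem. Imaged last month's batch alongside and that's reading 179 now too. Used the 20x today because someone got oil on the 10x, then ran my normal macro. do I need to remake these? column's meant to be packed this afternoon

No, your beads are almost certainly fine. The macro is applying the 10x calibration to 20x images, which doubles every diameter. That makes today's batch about 91 µm and last month's about 90 µm, and explains why they passed through the 150 µm sieve.

To confirm it and correct the record:

1. Image a stage micrometer or haemocytometer grid at 20x with the same camera settings. The µm per pixel should be half your usual value.
2. Put that calibration into a copy of the macro. Look for a hard-coded Set Scale line, which would override anything you set by hand.
3. Rerun today's images, since any size filter may have excluded some beads at the wrong scale. Compare the spread with last month's while you're there, in case the new stirrer changed it.

That should take about ten minutes, so go ahead and pack the column this afternoon.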